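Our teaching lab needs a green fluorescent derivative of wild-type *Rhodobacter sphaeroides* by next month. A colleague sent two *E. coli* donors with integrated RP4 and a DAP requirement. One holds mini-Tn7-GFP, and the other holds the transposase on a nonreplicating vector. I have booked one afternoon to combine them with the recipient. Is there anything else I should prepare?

Get a DAP-dependent strain carrying the pEVS104 conjugal helper, because two donors alone may produce no *Rhodobacter* integrants despite their RP4. Use 400 µL helper, 400 µL transposon donor, 200 µL transposase donor and 1 mL recipient, all washed and at OD600 3. Mate at 30°C with DAP, then select without it.

Also start building a recipient that constitutively expresses tnsABCD from pBBR1, which substantially improves recovery. Mate the transposon into it, grow integrants unselected for a day, and patch twenty for plasmid loss. The evidence is limited, so run several matings.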